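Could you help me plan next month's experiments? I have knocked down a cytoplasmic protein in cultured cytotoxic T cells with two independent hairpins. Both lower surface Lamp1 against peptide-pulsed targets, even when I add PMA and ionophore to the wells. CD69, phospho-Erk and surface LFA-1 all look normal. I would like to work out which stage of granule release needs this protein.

First find out whether these cells can grip their targets. The drugs substitute for early TCR signals but give only modest secretion unaided, and what targets add depends on integrins. Talin loss would reproduce everything you describe, including normal surface LFA-1.

Begin with a 90-minute Lamp1 and CD69 assay comparing no stimulus, drugs (10 ng/mL PMA, 1 µM A23187), pulsed targets, and both. Your key number is Lamp1 with both minus Lamp1 with drugs alone. A selective drop there points towards contact, whereas a drop with drugs alone points towards secretion if controls respond convincingly. Not every lab sees the same integrin requirement, so test yours with 10 µg/mL anti-LFA-1 against an isotype.

Then use two-colour flow cytometry to count the fraction of all T cells bound to targets. Compare peptide-MHC beads with beads carrying both peptide-MHC and ICAM-1, since a lost boost implicates LFA-1. If either test is abnormal, measure ICAM-1 adhesion and use DNA tension probes, because cells can bind without pulling. Turn to granules when contact checks out.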